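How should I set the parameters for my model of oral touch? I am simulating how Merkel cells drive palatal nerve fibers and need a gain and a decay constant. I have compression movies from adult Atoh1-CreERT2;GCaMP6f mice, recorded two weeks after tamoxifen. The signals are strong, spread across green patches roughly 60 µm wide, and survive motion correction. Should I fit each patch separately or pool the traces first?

**Best answer:** Your patches are about 60 µm wide, whereas a Merkel cell body is about 9–12 µm. Together with the spreading signal and your driver, that suggests you may be fitting another cell type.

Atoh1-CreERT2 can label predominantly non-Merkel cells in the adult mouth. Non-Merkel cells, probably keratinocytes although this is unconfirmed, can answer compression with large, traveling calcium signals. Motion correction preserves them because they are real. Either fitting strategy would carry them into your model.

First, stain palate whole mounts for GFP and keratin 8 (K8). Calculate specificity as double-positive/GFP-positive and coverage as double-positive/K8-positive, using areas if borders are indistinct. Specificity decides whose responses you have. Evidence on this driver is limited, so keep your cross if nearly all its label is K8-positive. Otherwise, use only responders individually confirmed by K8 and describe the rest as labeled epithelial cells. Extra tamoxifen is unlikely to help.

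If you need fresh recordings, proceed as follows.

1. Use VGLUT3-Cre with GCaMP6f and repeat the staining check. It also marks some sensory neurons. Should you add gingiva, accept only clustered cells.

2. Digest the palate in dispase for 1–1.5 hours at room temperature and peel the flat epithelium behind the rugae. Lay its basal face on a coverslip, add about a millimeter of 1.5–2% low-melting agarose, and image from below.

3. Deliver progressively deeper one-second presses with a flat probe, 45–90 seconds apart. Then confirm viability with 75 mM KCl.

4. Align the frames, remove blurred ones, and subtract background. Compute (F − F0)/F0 for single bodies, with F0 as resting fluorescence. Leave out irregular patches and cells that stay bright.

Now fit gain and decay per cell. Model the responding fraction separately, since perhaps only a fifth of viable Merkel cells will respond in this preparation.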